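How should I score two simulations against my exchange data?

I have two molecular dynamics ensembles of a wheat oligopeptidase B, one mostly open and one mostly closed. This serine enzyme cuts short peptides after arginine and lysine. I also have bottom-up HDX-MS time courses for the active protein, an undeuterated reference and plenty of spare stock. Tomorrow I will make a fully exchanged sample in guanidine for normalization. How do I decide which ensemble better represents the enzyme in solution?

A hasty score could favor the wrong ensemble by omitting or miscorrecting the peptides that distinguish them. Your enzyme may cut itself in tomorrow's control, removing peptides containing arginine or lysine. Neither 6 M guanidine nor a preference for short substrates guarantees protection, possibly because unfolded molecules are attacked by those still active. Changing the quench afterward cannot help.

1. Saturate folded enzyme with a tight-binding active-site inhibitor before it meets denaturant. For a very potent covalent inhibitor, start with a 13-fold molar excess for 30 minutes at 25 °C. Verify inhibition by assay.
2. Give a second aliquot solvent only. Covalent modification can hide the catalytic peptide, so you need this tube too.
3. Hold both for about three hours at 25 °C in deuterated buffer with reductant and 6 M deuterated guanidine, matching your labeling deuterium fraction.
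4. Quench and analyze them like your samples, for example at pH 2.5 with 2 M guanidine and 20 mM DTT.
5. Compare intensities with the reference. Inhibitor-rescued losses containing target residues, including secondary preferences, indicate self-cleavage. Losses in both tubes suggest incomplete inhibition, aggregation or altered pepsin digestion. An undeuterated mock control searched without cleavage restrictions can reveal new termini. Shared peptides should have matching centroids.
6. Calculate 100 × (m − m0)/(mFD − m0) from the labeled (m), undeuterated (m0) and fully deuterated (mFD) centroids. Take mFD from the inhibited tube for vulnerable peptides, and from the other for the catalytic peptide if it survives.
7. Predict percent uptake from each ensemble and compare errors over identical peptides and times. Report peptides lacking a control as uncorrected, and leave them out of the score.

The evidence is qualitative and limited to one related enzyme. The extent, mechanism and necessary inhibitor dose are unsettled, so let step 5 show whether yours is affected.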